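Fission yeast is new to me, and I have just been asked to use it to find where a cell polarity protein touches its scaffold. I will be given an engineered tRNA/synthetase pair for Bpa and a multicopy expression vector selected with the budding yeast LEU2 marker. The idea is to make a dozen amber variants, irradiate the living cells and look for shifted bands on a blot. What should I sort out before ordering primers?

Ordinarily I would clone all twelve and blame any blanks on the positions, but that assumes the marker region does nothing. In budding yeast, a leucine tRNA gene beside LEU2 in pESC-LEU greatly reduces Bpa incorporation. This is known from working experience rather than a recorded comparison. Fission yeast and my vector are untested, so I will treat the gene as a possible problem.

First I will search my plasmid sequence for tRNA3-Leu, which in pESC-LEU starts 463 nucleotides upstream of the LEU2 start codon. If it is there, removal is the first thing to try. The HpaI–SfoI deletion does the job in pESC-LEU, and I can use inverse PCR if those sites are unsuitable here.

Next I will put one amber construct, at a known contact site, on both backbones. I will measure full-length protein with and without Bpa, and cross-linking with and without UVA. Failure of both would send me to the tRNA/synthetase plasmid, the Bpa and the lamp. Equal success would let me keep the original vector.

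If removal raises Bpa-dependent signal or lowers readthrough, all twelve variants go on the deleted backbone.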